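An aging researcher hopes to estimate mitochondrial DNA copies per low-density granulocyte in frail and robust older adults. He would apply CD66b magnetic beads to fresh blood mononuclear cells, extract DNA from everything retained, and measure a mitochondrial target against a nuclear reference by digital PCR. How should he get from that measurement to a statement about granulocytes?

Extraction pools every retained cell. In adults with surgical sepsis, EasySep CD66b selection of fresh mononuclear cells retains CD66b-low CD14⁺ monocytic cells as well as granulocytes. Frailty might be different, but suppose a fraction f of his product is monocytic. With M copies per monocytic cell and G per granulocyte, he measures:

Copies per cell = (1 − f)G + fM = G + f(M − G).

Monocytes generally carry more copies, so the estimate would run high.

He should measure f in a few products per group, staining Fc-blocked aliquots for viability, CD66b and CD14. He should keep monocytes within the scatter gate and count live single CD14⁺ cells regardless of CD66b dimness. If f(M − G) matters, the result describes the mixture. Sorting CD66b-high CD14⁻ cells is then worth trying first, with composition, recovery and activation rechecked.

"What makes monocytes stick in sepsis, and must I know that first?" he asks. Their own CD66b expression is the leading guess, with attached granulocyte debris an alternative. Both would bring monocytic DNA along, so he needn't know. He should add the CD14 stain now.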